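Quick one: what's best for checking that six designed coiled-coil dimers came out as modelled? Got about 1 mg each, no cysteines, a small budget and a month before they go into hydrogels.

I'd send all six for mail-in SEC-SAXS, which is often free or cheap for academics and needs no labels. Send about 50 µL at 5 to 8 mg/mL with matched buffer, and compare against your models with FoXS or CRYSOL. It checks size and shape, so it catches larger bundles and folded-back dimers. Book now.

Meanwhile, run CD spectra and melts at 0.2 mg/mL in a 1 mm cell, close to your gel's pH and salt, to check they'll stay folded in use.

If there's no slot within two weeks, use SEC-MALS for oligomeric state (about 100 µg each), or analytical ultracentrifugation for short peptides.

None of these reliably distinguishes parallel from antiparallel. If your network depends on that, add FRET with N-terminal dyes.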